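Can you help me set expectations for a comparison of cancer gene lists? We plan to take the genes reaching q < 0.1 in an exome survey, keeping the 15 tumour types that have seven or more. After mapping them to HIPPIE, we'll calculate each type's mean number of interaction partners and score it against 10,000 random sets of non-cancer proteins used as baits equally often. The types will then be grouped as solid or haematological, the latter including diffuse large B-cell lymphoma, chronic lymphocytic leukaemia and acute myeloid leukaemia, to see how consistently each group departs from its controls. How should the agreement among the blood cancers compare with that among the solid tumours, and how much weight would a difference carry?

Matching on bait usage removes much of the advantage that cancer proteins gain from being heavily studied, so expect smaller departures than you would see against unmatched proteins. Solid tumours span many tissues and mix signalling hubs with less connected drivers, which should scatter their scores. The blood cancers are more closely related and draw heavily on transcriptional, chromatin, splicing and signalling proteins, many of which work in large complexes.

Could their agreement just be the same hubs counted repeatedly? With short lists, one protein can move a mean considerably, and TP53 is the obvious candidate. However, it also appears in most solid tumour lists, which repeatedly share PIK3CA, PTEN and KRAS as well. Beyond TP53 and a few overlaps such as MYD88, the blood lists are largely distinct, with FLT3, NPM1 and DNMT3A in myeloid leukaemia, SF3B1 in lymphocytic leukaemia, and CREBBP and EZH2 in lymphoma. Sharing is therefore an unlikely explanation for greater agreement on the blood side.

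The weight depends mainly on how few types you have. If each had an even chance of exceeding its controls, three would all do so roughly one time in eight. The 10,000 draws sharpen each score without adding cancers.

I would tentatively expect the blood cancers to sit more consistently above their controls, with the solid tumours more mixed. That difference would be worth reporting as suggestive, but would not establish a general distinction between the groups.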